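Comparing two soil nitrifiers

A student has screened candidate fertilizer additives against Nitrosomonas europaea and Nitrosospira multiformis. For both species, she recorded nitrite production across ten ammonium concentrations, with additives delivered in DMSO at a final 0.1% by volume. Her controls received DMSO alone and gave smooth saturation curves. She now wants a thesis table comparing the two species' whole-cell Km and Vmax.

The table requires solvent-free measurements. Although cells may grow normally in 0.1% DMSO, their apparent Km and Vmax can both be roughly 10% to a third lower. Since N. multiformis appears to respond more strongly than N. europaea, equal solvent does not guarantee a fair comparison. Smooth curves offer no reassurance, because lowering both parameters preserves the curve's form.

The effect is not consistent across laboratories, and the student should test it in each species. She splits about four independent washed cultures between medium alone and medium with DMSO, then runs complete substrate curves simultaneously at one pH and temperature.

Separate fits give a with-solvent to without-solvent ratio for each parameter in each culture. She computes mean ± t × SD/√n on the log ratios and exponentiates the limits. Her earlier controls are acceptable only when both 95% intervals sit inside a preselected tolerance, such as ±10%. Failure to find a significant difference does not meet that standard.

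Her table should list solvent-free means with confidence intervals, specify ammonia or total ammonium, and show solvent effects separately.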